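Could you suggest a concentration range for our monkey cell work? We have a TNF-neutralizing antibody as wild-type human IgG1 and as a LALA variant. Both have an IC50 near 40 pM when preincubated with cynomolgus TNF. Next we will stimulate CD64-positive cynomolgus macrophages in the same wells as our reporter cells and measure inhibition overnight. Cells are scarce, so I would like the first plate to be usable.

The usual forecast keeps LALA at 40 pM and makes the wild type stronger, but this overlooks the head start that preincubation gives. Cytokine released continuously beside reporters appears harder to intercept, and anchoring to CD64 only recovers the lost potency.

Plan for about 40 pM with wild type and 200-800 pM with LALA, which cannot anchor. Run twelve threefold dilutions from 80 nM, a hundred times the highest estimate. These factors rest on limited human IL-23 evidence, so confirm both plateaus and run premixed controls to measure your own shift.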